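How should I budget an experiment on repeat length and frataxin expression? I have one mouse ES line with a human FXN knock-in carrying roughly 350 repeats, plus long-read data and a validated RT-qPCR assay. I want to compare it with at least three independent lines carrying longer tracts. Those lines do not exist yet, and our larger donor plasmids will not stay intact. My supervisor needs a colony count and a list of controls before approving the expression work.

A hasty budget would assume a nickase, to keep the flanks clean, and could leave you with no longer lines to measure. Nicks expand the C9orf72 repeat but may do nothing detectable at FXN. Budget for one adjacent double-strand break with wild-type Cas9. Most tracts will stay the same, while roughly 3% of clones should gain around one or two hundred repeats.

1. Design a single guide cutting unique DNA about 15 bp outside the repeat. Downstream works at FXN, but test both sides if possible.
2. Combine about 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA, let the complex form, and electroporate two million cells without donor or selection. Subclone untreated cells in parallel.
3. Seed onto feeders, replate on gelatin at day two, and pick at day ten.
4. Allow for 300 colonies, giving about nine expansions at 3% but only three at 1%. The count for a 95% chance of one hit is ln(0.05)/ln(1−p), where p is the expansion frequency. That is about 100 at 3%, and you need more because you want three lines.
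5. Amplify across the tract with the parent as a size reference. An absent band may mean a lost primer site and does not count as a gain.
6. Establish each candidate's length, purity and mosaicism with long reads.
7. Sequence both flanks and bank cut siblings whose tracts stayed unchanged. Recheck the guide site if you later want another round.
8. Measure expression in expanded clones, those siblings and untreated subclones. Small cut-site indels are likely, so comparing only with the parent could confuse their effect with that of length.

Tell your supervisor that the rate rests on little evidence and could be anywhere from about 1% to 10%. Experience across labs is mixed, and the approach may not transfer, so check the yield on one plate before committing the rest.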